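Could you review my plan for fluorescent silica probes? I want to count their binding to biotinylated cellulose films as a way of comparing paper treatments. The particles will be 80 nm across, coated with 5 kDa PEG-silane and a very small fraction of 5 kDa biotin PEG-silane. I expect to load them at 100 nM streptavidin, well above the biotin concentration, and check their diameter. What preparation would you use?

Make a second batch with 3 kDa background PEG under the same 5 kDa biotin tether, and let target capture decide between them.

My reason comes from gold of 25 nm radius. There, a 5 kDa coat with about 0.06% biotinylated chains binds some ten times more slowly than one with shorter background chains, despite a hundredfold streptavidin excess. Crowding around the biotin is the likely culprit. Diameter does not reveal the loss. This has not been established for silica with silane coupling, but you shouldn't assume your probes escape it.

First, coat the two batches with the same biotin fraction, keeping the rest of the preparation alike.

Second, split each between your usual 100 nM streptavidin and 1.7 μM. The higher dose needs to be at least tenfold greater and to reach micromolar levels. Add particles slowly to stirred protein, and incubate all four for the same time.

Third, wash thoroughly and match particle counts, so that unequal recovery cannot pass for unequal activity.

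Fourth, measure capture on one standard biotinylated film. Stay well below the diffusion-limited rate, since good and mediocre probes look similar when arrival controls binding. Subtract counts from a film whose biotin is blocked.

Finally, compare the four. A several-fold improvement from either change means your original recipe underperforms, though it doesn't tell you why. Four similarly strong results mean you can keep that recipe. Four weak results mean the coating and assay need troubleshooting.

If only extra protein helps, adopt it. Where anchoring through biotin matters, also load biotin-free silica identically, and change the coating if it is similarly active, as that points to nonspecific adsorption. If shorter PEG helps, check that it still resists sticking to plain cellulose, then make it your standard in preference to the higher protein dose.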